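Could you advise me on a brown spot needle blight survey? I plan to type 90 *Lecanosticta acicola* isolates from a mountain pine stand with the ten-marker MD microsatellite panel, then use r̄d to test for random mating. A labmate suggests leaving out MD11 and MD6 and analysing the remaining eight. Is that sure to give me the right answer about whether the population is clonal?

Those ten markers represent at most eight independent loci, because MD11 lies within MD1 and MD6 partly overlaps MD10. Overlapping markers are tightly linked, while your test assumes unlinked loci. Using all ten is therefore likely to push r̄d up, toward a false conclusion of clonality.

No, dropping two isn't sure to work, although it is the first thing to try. It removes the known overlap, but it may resolve fewer genotypes and cannot exclude other linkage. How much the overlap affects r̄d isn't established. MD6 and MD10 may share only flanking sequence, with separate repeats that could mutate independently enough to matter little.

Score all ten, and proceed as follows:

1. Confirm the positions, which come from a brief observation in a single assembly, of isolate AI6289. Use blastn against the assembly closest to your isolates, and group nested, overlapping or nearby markers. Those on different contigs could still be linked.
2. Run the clone-corrected test on the full panel for comparison.
3. Keep MD1, MD10 and the six markers outside the two pairs, thinning any further groups you find. Reassign multilocus genotypes to all 90 isolates from these markers alone, clone-correct, and test r̄d with 999 permutations.
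4. Repeat step 3 with MD11 in place of MD1 and MD6 in place of MD10.
5. If pruning alters the conclusion, start from all ten and drop two unrelated markers instead. If that alters it in the same way, lost power may be the explanation.
6. If association remains, check whether the stand holds distinct lineages and test within each, since pooling can mimic clonality.

When the full and reduced panels give the same answer, report it as robust to pruning. When they don't, base your conclusion on the reduced panel and say what the control suggests about power.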